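A clinical microbiologist would naturally assume that a staphylococcus is treatable if the clear zone around an antibiotic disc exceeds the genus cutoff. Yet resistant *Staphylococcus pettenkoferi* can pass the norfloxacin screen, probably because its zones start so large that shrunken ones still qualify.

CT software makes a comparable assumption when it applies iodine's body-size correction to calcium, whose attenuation ratio depends less on size, and returns wrong concentrations. Both rules attribute to an unfamiliar subject the properties of familiar ones.

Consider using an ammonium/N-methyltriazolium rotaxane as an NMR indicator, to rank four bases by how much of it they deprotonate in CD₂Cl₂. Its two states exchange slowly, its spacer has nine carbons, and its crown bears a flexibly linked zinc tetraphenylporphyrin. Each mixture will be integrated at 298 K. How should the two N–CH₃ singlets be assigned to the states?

The ready-made rule, that the upfield singlet is the deprotonated form, comes from plain crowns, as the cutoff comes from other staphylococci and the correction from iodine. It omits the porphyrin's shielding. Here it would swap the states and reverse the ranking.

In these rotaxanes, deprotonation moves the methyl about 0.6 ppm downfield, probably by loosening a fold that holds the porphyrin against the vacant triazolium. Record fully protonated and fully deprotonated samples first. Verify the latter by changes of about +1.5 ppm at the triazolium C–H and −1.2 ppm at the methylenes flanking the ammonium. Then calculate each deprotonated fraction as the downfield methyl's area divided by the sum of both.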